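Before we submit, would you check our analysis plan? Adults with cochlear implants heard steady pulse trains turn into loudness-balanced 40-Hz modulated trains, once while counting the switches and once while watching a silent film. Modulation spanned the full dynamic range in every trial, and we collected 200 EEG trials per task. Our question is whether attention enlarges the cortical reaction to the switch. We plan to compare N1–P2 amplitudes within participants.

Go ahead with that comparison. N1–P2 becomes a poor guide when you seek an encoding threshold, because in implant users it usually vanishes at partial depths that still drive a steady-state response. You used full depth throughout, where most users show it, and the reaction to the switch is itself your subject. Remove stimulation artifacts and blinks identically for both tasks, average around the switch, and measure the peaks in preset windows. Report the paired difference with its confidence interval, retaining participants whose responses are small.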